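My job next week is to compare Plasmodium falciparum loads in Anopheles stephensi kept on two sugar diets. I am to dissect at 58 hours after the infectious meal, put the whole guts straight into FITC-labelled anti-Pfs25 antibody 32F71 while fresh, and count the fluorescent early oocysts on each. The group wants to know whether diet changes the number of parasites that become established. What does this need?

I remember that 32F71 can leave a heavily infected gut looking empty. That happens when one looks for invading ookinetes in paraformaldehyde-fixed epithelial sheets. My guts will be unfixed and whole, and by 58 hours I will be counting early oocysts on their outer surface. The antibody works in that preparation, and in this mosquito counts at 56–62 hours are similar to those on day 10. Since the question concerns established parasites, I have no need for serial sections. I will stain as planned and compare the diets using the counts as they stand.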